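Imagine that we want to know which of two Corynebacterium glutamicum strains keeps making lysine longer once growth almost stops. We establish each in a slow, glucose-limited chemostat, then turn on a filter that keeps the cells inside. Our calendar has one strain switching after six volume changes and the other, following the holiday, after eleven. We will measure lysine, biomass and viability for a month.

Change that calendar before you inoculate. You learned that five volume changes suffice, but that rule concerns replacing liquid. Cells can carry their history into the next phase. In the yeast Komagataella phaffii, extra days in a slow chemostat can mean higher maintenance and more death afterward. For our bacterium, this is only grounds for caution, which we could test by replicating two durations.

So choose a common limit, perhaps seven volume changes, and divide by dilution rate to get hours. Count backward from each switch, start late if necessary, and confirm steady state before switching.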